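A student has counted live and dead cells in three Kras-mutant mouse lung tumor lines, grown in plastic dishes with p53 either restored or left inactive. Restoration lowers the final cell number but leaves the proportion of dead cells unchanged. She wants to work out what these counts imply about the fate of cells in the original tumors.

Observed death is background death plus whatever p53-driven killing the surroundings permit. Subtracting the control removes only the background. Plastic can push the second term toward zero, so her counts could look identical whether or not tumor cells would die.

She therefore needs surroundings that can reveal killing. Embed the lines in Matrigel, keeping monolayers for comparison. After 72 hours of restoration, stain intact cultures and calculate dead / (live + dead). Infer apoptosis if this and cleaved caspase-3 both exceed same-format controls. Findings differ between laboratories, so check against TUNEL staining of tumors.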